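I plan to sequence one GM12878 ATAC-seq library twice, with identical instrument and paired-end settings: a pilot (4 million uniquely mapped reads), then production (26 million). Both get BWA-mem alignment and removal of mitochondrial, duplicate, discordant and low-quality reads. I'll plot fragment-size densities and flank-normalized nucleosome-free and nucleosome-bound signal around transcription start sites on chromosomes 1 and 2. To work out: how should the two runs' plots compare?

Your plots respond to where Tn5 inserted and which fragments survived library preparation, both fixed before sequencing. With matching instrument and processing, the runs sample the same population, and density scaling and flank normalization remove the difference in totals.

Could the shallow run nevertheless make a good library look poor? Four million reads is about two million fragments, with roughly 300,000 on chromosomes 1 and 2. Even if filtering halves that, you have plenty for a size histogram and for profiles pooled over thousands of start sites. A library lacking chromatin structure would show no ladder and nearly flat profiles at either depth. Duplicate removal could trim the most accessible sites more in production, but that should be minor unless library complexity is unusually low.

Expect the plots to nearly overlay, with the pilot roughly 2.5 times noisier. If the library is good, both will show a peak below 100 bp and nucleosomal peaks near 200 and 400 bp. Nucleosome-free signal will peak at or just upstream of the start site, while nucleosome-bound signal will dip there and rise at the flanking nucleosomes, with similar enrichment in both runs. The pilot is a fair preview of these quality measures, and the extra depth mainly benefits peak calling.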